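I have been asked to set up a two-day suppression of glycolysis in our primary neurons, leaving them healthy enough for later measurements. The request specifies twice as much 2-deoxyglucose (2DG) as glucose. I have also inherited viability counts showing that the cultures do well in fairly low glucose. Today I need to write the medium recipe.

My instinct is to keep both sugars low, since less inhibitor sounds gentler. But at this ratio, death rises as glucose falls. Those inherited counts cannot reassure me either, because nothing was competing with the glucose.

So I need to choose absolute concentrations. I'll try glucose/2DG at 10/20, 5/10 and 2/4 mM for 48 hours, each beside a control with mannitol replacing 2DG, and compare dead-cell fractions. I expect 10/20 to spare survival, though the threshold is poorly established. If cells die, I'll try more glucose rather than diluting the mixture.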